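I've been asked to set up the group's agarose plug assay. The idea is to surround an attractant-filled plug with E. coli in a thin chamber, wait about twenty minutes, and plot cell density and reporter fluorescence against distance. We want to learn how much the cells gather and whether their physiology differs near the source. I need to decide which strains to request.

What should "no attraction" look like? My first thought is ∆fliC, since it can't chase anything. But that requires it to lie evenly up to the gel, and in shallow serine plug assays it doesn't. At twenty minutes there is an unoccupied zone beside the agarose. If I divided by that, I would manufacture enrichment. I mustn't call it repulsion either, or interpret its fluorescence as physiology when no cells are there.

So I need to remove the attraction while keeping the swimming. With serine, wild type at a plain buffer plug does that, and so does ∆tsr at the attractant plug. Neither piles up at the edge.

I could still use ∆fliC to look at serine metabolism farther out, wherever it is present. For that I'll image it and its parent at separate buffer plugs, just after loading and at twenty minutes, focusing through the whole chamber. Then I'll measure any empty zone and mask it in the fluorescence ratios.

I'll start with serine and request wild type and ∆tsr in our test background for the baseline.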